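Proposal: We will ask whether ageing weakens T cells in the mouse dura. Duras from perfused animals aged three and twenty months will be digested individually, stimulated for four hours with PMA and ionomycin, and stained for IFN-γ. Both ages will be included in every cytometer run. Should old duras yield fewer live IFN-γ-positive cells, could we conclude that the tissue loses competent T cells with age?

Review: Instrument drift is no concern, since both ages share each run. I am less comfortable with testing function straight after a harsh preparation, because cells carry the effects of handling into the assay. Serum starvation, used to quieten cultures, can erase their self-stimulation, probably by depleting their own growth factor.

Here digestion probably leaves cells vulnerable to the stimulants. Live counts would fall, and if old cells happened to suffer more, you would mistake fragility in the tube for a deficit in the animal. The conclusion would not be secure.

Please stimulate each dura intact, for four hours with brefeldin A present, and only then digest it for 30 minutes. One laboratory reports substantially better viability this way, without figures. Pilot both orders at both ages, recording absolute live CD4 counts, since disintegrated cells escape the viability dye.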